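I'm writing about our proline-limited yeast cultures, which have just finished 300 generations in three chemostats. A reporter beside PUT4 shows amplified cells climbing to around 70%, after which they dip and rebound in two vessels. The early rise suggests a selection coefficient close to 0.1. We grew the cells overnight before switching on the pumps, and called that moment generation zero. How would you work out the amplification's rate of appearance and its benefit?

The choice that matters most is to infer the rate from an explicit chemostat model. For a sweep this strong, Wright–Fisher can trace your points and recover the benefit yet put the rate three to five times too high, with the true value outside its credible region. Adjusting it to your effective population size leaves that error in place.

First, represent ancestral, amplified and otherwise adapted cells, all growing by Monod kinetics on a shared proline pool. Use brief time steps with Poisson births, mutations and washouts. Include the overnight growth, and start the generation clock when the pumps start.

Next, simulate 10,000–100,000 parameter sets from wide log-uniform priors and train a neural posterior estimator. Retrain on a fresh batch to confirm stability.

Then fit the vessels one at a time. Drop the dips and rebounds if they distort the first rise, and vary your assumptions about competing mutations.

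Finally, challenge both models with synthetic chemostat data whose answers you know, noting rate errors and coverage. Evidence for the bias's exact size is sparse, and testing Wright–Fisher against its own output would conceal it. Present the chemostat rate as an inference awaiting direct measurement.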